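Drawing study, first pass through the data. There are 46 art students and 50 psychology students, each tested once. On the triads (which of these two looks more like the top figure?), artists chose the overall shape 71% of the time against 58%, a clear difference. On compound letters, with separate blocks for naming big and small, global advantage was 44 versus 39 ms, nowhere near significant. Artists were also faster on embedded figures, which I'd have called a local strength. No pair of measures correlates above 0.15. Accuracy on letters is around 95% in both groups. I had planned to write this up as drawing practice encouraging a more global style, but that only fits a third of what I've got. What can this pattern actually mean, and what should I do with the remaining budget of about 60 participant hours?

Your tasks probably measure different things: triads tap a fairly stable preference, letters tap relative processing speed, which varies from day to day, and embedded figures tap ignoring context. Triads and letters usually barely correlate, so the letter null doesn't undermine your triad result. Artists may prefer wholes yet extract parts better on demand. Self-selection or general spatial skill could explain that as well as practice.

1. Check split-half reliabilities and the confidence interval on the 5 ms difference first, since noisy scores could contribute to both the null and the low correlations. A high split-half won't show that the letter score is a lasting trait, because both halves share that day's state.
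2. Spend about 10 hours piloting a flexibility test, such as cued switching between letter levels.
3. Use the other 50 on half-hour return visits covering switching, mental rotation, drawing history and repeat triads to check stability. Preregister smaller switch costs in artists, controlling for rotation, though you'll only reliably detect about d = 0.6.

If few will return, replicate triads and embedded figures in new students. Either way, report task-specific group differences.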